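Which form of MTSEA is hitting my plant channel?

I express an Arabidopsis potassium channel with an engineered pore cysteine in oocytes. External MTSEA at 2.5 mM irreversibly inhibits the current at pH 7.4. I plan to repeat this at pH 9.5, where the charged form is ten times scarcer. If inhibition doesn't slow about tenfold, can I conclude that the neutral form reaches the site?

Best answer: No, because millimolar MTSEA can nearly saturate the modification rate. If bound reagent must wait for a slow movement that exposes the cysteine, losing nine tenths of the active form may only double the time constant. Extra thiolate at high pH does little to shorten that wait.

Add a much lower concentration, such as 0.1 mM, at both pH values. Measure inhibition after washout, interleave reagent-free sweeps to correct for rundown, and supply intracellular cysteine as a scavenger.

From each solution's measured pH, calculate the charged fraction, 1/(1 + 10^(pH − 8.5)). The remainder is neutral. Plot the time constant τ against inverse concentration for each form, and fit τ = τmin × (1 + K/C) with the intercept free. The intercept is the floor, τmin, and slope over intercept is K, the concentration giving half the maximal rate.

Favor the form that puts all four conditions, in the right order, on one rising line. Evidence for such saturation is thin, so let your intercept decide. If it is negligible, proportional scaling applies.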